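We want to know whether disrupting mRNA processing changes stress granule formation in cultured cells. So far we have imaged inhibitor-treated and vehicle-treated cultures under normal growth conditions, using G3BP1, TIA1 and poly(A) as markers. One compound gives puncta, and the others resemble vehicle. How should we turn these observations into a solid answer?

Neither outcome answers your question yet. Other assemblies share those markers, and a compound that abolishes granule formation will resemble an unstressed control.

1. Repeat every treatment with and without 0.25 mM arsenite for the closing 30 min. Quantify area and positive cells over several doses and pretreatment times, as timing is established in few lines. Expect splicing inhibition to reduce both.
2. Compare the puncta with arsenite granules for eIF3b, eIF4B and RPS6 enrichment, eIF2α phosphorylation, and sensitivity to cycloheximide (100 μg/ml, 30 min) and ISRIB (5 μM, 3 h pretreatment). Madrasin puncta fail all these criteria. Say "stress-like granules" unless the combined evidence supports more.
3. Reproduce any suppression with an unrelated inhibitor, a knockdown and a second stressor.
4. Look for the cause. Confirm that stress still triggers eIF2α phosphorylation, measure cytoplasmic mRNA by FISH and transcription by ethynyluridine, and try washout and mRNA rescue. Include a transfection-only control, because added mRNA can itself induce granules.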